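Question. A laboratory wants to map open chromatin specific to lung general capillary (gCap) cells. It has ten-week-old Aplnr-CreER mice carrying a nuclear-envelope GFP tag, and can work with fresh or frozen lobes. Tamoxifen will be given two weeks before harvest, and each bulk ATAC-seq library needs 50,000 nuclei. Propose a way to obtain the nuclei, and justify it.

Model answer. The convenient handle is a tag controlled by one gene, whereas the claim concerns a cell type. A gene's expression seldom stops exactly at a cell type's border. Related neighbours get collected too, and once the material is pooled, their signals are credited to the majority.

Here the neighbours are arterial and venous endothelium. Sorting nuclei on GFP alone could add weak peaks from those cells, which would be catalogued as gCap enhancers. How visible such peaks would be needs testing.

Aplnr-CreER labels mostly gCap cells, but about 4% of labeled cells in lung sections lie in veins and arteries. Imaging may miss the smallest vessels, and sort purity is unmeasured, so GFP delivers only a gCap-enriched sample. An open Gpihbp1 promoter would not prove otherwise, because labeled venules express that gene too.

Since isolated nuclei lack surface markers, use fresh lobes and sort whole cells first. Gate live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets, and pilot a CD157⁻ Kit-high fraction within them. Accept it only if venous Slc6a2 and arterial Gja5 transcripts fall relative to the parent, and then extract its nuclei. If frozen tissue must be used, profile single nuclei and select the gCap cluster computationally.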